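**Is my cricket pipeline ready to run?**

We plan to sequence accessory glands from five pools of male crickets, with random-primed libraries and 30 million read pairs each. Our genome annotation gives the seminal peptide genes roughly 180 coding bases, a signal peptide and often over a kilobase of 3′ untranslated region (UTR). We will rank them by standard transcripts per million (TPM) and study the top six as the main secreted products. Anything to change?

**Best answer**

Your score covers the entire transcript, while your question concerns a small piece of it. When several sources feed one number, assigning it all to one source inflates that source. Microbiologists meet this when they infer benzene breakdown from nitrite production: in dilute mixed cultures, nitrite can build up before any benzene is used, probably because other microbes are consuming vitamins.

Your equivalent of that extra nitrite is UTR reads. Certain ant peptide genes have far deeper coverage there than over the coding sequence, and nobody knows why. If crickets do too, your six could include a peptide that is hardly made. TPM's length correction won't help with uneven coverage.

So change the ranking to coding-sequence depth. Use a splice-aware aligner and check the annotated boundaries, which are often wrong for small genes. Count aligned bases from start to stop codon, taking overlapping mates once, and divide by coding length. Normalise each pool and average. Before choosing your six, look at where their reads fall. Convincing candidates should have good coverage across the mature peptide itself.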